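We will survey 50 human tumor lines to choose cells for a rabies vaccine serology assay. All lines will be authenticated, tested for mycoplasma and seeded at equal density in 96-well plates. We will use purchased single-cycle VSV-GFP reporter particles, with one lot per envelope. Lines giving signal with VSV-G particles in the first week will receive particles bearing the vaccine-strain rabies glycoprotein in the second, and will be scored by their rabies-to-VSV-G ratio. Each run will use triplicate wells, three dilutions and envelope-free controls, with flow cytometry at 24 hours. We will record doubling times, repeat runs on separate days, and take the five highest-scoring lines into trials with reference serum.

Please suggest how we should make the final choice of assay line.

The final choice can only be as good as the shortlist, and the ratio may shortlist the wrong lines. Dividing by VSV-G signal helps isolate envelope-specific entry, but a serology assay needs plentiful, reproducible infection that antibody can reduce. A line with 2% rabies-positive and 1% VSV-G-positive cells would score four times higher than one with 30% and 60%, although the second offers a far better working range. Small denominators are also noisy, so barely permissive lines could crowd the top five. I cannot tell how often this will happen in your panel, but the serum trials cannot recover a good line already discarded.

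The first-week filter also discards lines, so what does a blank VSV-G well actually establish? Signal requires both entry through that envelope and expression from the core. A blank could mean that either failed, and only a core failure would necessarily carry over to the rabies particles, which can use different receptors. Such lines may be few, but one could be an excellent assay line, and the present design would never reveal it.

I would give rabies particles to all 50 lines, whatever their VSV-G result. Any line reproducibly above its envelope-free background supports the core, while lines negative with both envelopes remain unexplained. Shortlist five by background-corrected rabies titer, calculated from unsaturated wells and consistent across days, and report VSV-G separately. Then choose the line whose reference serum curve falls to background, supporting rabies-specific entry, and gives the most reproducible 50% endpoint with adequate sensitivity around 0.5 IU/mL. Reliable growth can break a tie.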